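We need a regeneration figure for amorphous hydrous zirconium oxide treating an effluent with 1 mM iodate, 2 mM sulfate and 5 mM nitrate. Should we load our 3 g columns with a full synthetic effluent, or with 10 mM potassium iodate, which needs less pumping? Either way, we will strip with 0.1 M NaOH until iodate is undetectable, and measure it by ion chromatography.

Too short a strip is the usual worry, but running until nothing more emerges takes care of that.

What separates your options is that one changes the conditions of binding in order to learn about release. A surface crowded with a single solute can hold some of it in ways that scarcely occur when that solute is scarcer and has competition.

Your concentrated option would bind about 1 mmol/g and leave around 0.12–0.20 mmol/g behind. The effluent should load only about 0.1–0.4 mmol/g. Carry the residue over as a percentage and you understate recovery. Subtract it per gram and you could predict almost none, from a column that strips cleanly.

Use the synthetic effluent. The stubborn iodate is a product of the loading conditions, with no fixed share or amount, and it largely disappears with feeds like yours. Sulfate probably denies it the strongest sites, so keep the full 2 mM, for which nitrate is no substitute. Match the pH, load until the outlet settles at the inlet concentration, and count any overshoot as negative uptake. Then rinse briefly, strip and divide released by bound. Expect modest capacity and nearly complete recovery, though the first cycle may fall short.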